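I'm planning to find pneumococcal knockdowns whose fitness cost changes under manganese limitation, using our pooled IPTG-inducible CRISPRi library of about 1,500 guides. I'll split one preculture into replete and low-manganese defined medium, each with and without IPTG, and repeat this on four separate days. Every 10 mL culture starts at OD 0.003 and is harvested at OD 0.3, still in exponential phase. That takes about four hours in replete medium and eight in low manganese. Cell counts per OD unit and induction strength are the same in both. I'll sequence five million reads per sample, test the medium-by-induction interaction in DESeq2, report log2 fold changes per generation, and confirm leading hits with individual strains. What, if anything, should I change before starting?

Going from OD 0.003 to 0.3 is a hundredfold increase, or about 6.6 doublings. Because cells per OD unit match, that holds in both media, even though one culture takes twice as long.

Is that a sensible amount of growth? With only two or three doublings, existing protein would mask many knockdowns. With twenty, severely impaired strains would vanish from both media, hiding differences between them. Your window lies between these extremes. Even a strain that stops immediately falls only about a hundredfold relative to healthy ones, although mild or delayed defects will give small signals.

The four versus eight hours looks more troubling, since knockdown takes effect after a lag. But stable proteins are cleared mainly by dilution during growth, so that lag is largely counted in generations, which you have matched along with induction strength. Unstable proteins could behave somewhat differently, but harvesting at equal times would create a much broader mismatch. Dividing by generations simply rescales both media equally.

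Next, consider the numbers of cells and reads. Your inoculum should contain millions of cells, giving thousands per guide, so a bottleneck is unlikely. Five million reads gives about 3,300 per guide, leaving an average guide with tens of reads even after the strongest depletion. More sequencing would buy little.

Manganese matters in the same way, since too mild a shortage would reveal nothing and too severe a shortage would stop everything. A halved growth rate with cultures still exponential suggests useful limitation. Stored manganese may delay its onset, but that should mostly soften effects. Your uninduced cultures account for baseline strain differences, and four separate days supply real replication.

I would run the experiment as planned, including day as a blocking term in DESeq2 because each day's cultures share a preculture. I am quite confident that the design can reveal substantial manganese-dependent costs, and your individual strains will test the leading ones.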